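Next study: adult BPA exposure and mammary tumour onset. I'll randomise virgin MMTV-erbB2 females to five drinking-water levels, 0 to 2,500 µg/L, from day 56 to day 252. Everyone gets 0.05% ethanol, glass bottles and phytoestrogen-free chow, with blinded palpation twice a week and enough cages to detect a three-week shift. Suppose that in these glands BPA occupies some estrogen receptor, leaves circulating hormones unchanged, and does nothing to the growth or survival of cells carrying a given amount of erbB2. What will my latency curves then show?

If BPA does not affect growth or survival at a given erbB2 level, latency should not move. It could still move if BPA changed how much erbB2 the cells make, since the MMTV promoter is hormone responsive. However, that promoter responds chiefly to progesterone, glucocorticoid and androgen receptors, and has no classical estrogen response element. Circulating hormones are unchanged, and indirect induction through extra progesterone receptor should be slight when a weak estrogen, at roughly 0.5 mg/kg daily at most, is added to a cycling adult's own estradiol. I therefore expect the five curves to overlap within sampling error, with no dose-related shift in onset.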